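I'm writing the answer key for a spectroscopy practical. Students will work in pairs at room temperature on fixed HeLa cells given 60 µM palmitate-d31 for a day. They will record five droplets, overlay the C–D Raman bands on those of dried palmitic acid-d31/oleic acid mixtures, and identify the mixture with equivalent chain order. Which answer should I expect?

The exercise takes for granted that a bench mixture can recreate the packing that a cell produces from the same ingredient. When it can't, people asked to choose a match will still choose one, and mistake the least bad option for an equivalent.

Expect no good match here. The droplets will be ordered, with a narrower, lower-wavenumber band than the liquid mixtures. At two parts oleic acid to one part palmitic, spectra vary within a spot, probably from incomplete mixing. Careful students could disagree and lose marks for it.

Since the free acids don't reproduce these droplets, give the class phospholipid standards, which happen to cover almost the whole cellular range. Mix DOPC with DPPC-d62 in chloroform at ratios from 0 to 8, dry them on calcium fluoride, and check beforehand that each spot reads consistently. Your key can then say that the droplets resemble almost pure DPPC-d62, and should accept "out of range" for any that peak at slightly lower wavenumber.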